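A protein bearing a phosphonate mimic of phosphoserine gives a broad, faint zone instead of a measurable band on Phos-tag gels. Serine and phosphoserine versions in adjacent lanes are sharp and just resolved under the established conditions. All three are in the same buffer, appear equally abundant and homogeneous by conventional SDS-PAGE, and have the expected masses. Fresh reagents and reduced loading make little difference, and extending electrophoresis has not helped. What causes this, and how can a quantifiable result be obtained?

The likeliest cause is that the run is too long for the phosphonate form. The CH2 analog can migrate far more slowly than phosphoserine on Phos-tag, although its higher second pKa would suggest weaker binding, and a run long enough to resolve phosphoserine from serine can spread it into a faint zone. The mechanism is uncertain. The conventional gel and masses argue against degradation or protein loss.

Shorten the run first. For a medium-sized protein, try an 8% gel at 25 mA for 100 to 120 minutes, or less if that is near the present time. Include the serine control and a mixture of serine and phosphonate proteins, since spacing depends on the protein and gel. Choose the shortest run giving a compact phosphonate band clear of unmodified protein, and calculate upper / (upper + lower). The barely resolved controls will probably merge, so measure phosphoserine on a separate gel under the original conditions.

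If the zone stays broad, titrate Phos-tag downward, to about a half, a quarter and a tenth of the present concentration, keeping two metal ions per Phos-tag, or try zinc Phos-tag in a neutral Bis-Tris gel, run cool. Quantify by staining the whole gel, since strongly retained protein also transfers poorly. If blotting is essential, wash with 10 mM EDTA first and check the gel afterward for residual protein. Validate with known mixtures and confirm that lane totals agree.

Failing that, measure the unmodified band against a dilution series of the serine protein and subtract it from the total on a conventional gel. Intact mass spectrometry gives an independent estimate, although phosphonate and phosphoserine differ by only 2 Da.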